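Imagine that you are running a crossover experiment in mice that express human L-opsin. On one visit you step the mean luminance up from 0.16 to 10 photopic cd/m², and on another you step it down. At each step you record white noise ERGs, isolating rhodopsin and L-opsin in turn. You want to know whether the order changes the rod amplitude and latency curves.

An electrophysiologist would notice those upper steps, from about 2.5 to 10 cd/m². There, driving rhodopsin can give you an upside-down cone waveform, nearly as big as driving cones directly. Hunt for a trough and you will find one, but it isn't the rod trough. So first overlay each trace on your dimmest rod response, then on that step's L-opsin response times minus one. Rod matches go on your curves, and inverted matches get their own figure. Laboratories don't all agree about this, so test it in both directions yourself.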